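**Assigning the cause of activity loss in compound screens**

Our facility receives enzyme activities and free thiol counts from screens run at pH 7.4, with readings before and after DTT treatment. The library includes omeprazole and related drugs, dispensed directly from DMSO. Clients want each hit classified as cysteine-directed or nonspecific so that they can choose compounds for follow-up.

1. Check each omeprazole-type hit's pH history. Without acid activation, these drugs can form DTT-resistant cysteine adducts, probably thioethers at benzimidazole C2.
2. Score recovery only when readings increase after DTT and desalting. Leveling off just reflects quenched drug.
3. Retain hits whose activity and thiols both stay low. Requiring DTT rescue would wrongly discard real cysteine modifiers.
4. Confirm by tandem mass spectrometry of reduced protein and by cysteine mutation, and check folding by circular dichroism. The linkage remains uncertain and may vary between enzymes.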